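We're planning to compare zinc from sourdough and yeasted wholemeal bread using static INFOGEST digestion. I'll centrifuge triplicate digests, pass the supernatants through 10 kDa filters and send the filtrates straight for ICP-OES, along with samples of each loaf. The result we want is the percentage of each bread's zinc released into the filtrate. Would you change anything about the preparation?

Your preparation suits that question. Extra care is needed when 10 kDa filtrates go onto Caco-2 monolayers at 1:10. There they lower electrical resistance within 2–4 hours, usually despite acceptable MTT viability, so leakage could be read as absorption. Results differ between labs, and anyone doing that work should start with 3 kDa filtration and check it on their own cells.

Your filtrates go directly to the spectrometer. You are measuring bioaccessibility, with no cell barrier to protect, so a tighter filter is unnecessary.

Digest water alongside the breads and process it identically to account for zinc from the reagents and equipment. Use acid-washed vessels and matrix-matched standards, and acid-digest the loaf samples for total zinc. Subtract the blank concentration from each filtrate concentration, correct for any analytical dilution and multiply by the liquid volume of the digest. Divide by the zinc in the bread portion digested, then multiply by 100.

Keep your 10 kDa filters, and report each bread's mean and spread as bioaccessible zinc at that cutoff.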